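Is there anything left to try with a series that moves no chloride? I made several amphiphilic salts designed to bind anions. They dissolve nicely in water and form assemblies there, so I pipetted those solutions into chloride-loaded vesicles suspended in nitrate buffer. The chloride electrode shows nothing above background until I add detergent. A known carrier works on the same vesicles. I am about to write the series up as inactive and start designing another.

Retest them from DMSO first. Self-associating amphiphiles can give no significant efflux from plain water and still transport from a DMSO stock, so dissolving well in water does not make your negative conclusive.

1. Dissolve each salt at 5 mM in neat DMSO. Pipette it straight into the stirred vesicles, with no intermediate dilution in water or buffer.

2. Begin at 10 mol% relative to lipid. The volume to add is (mol%/100) × lipid concentration × suspension volume / stock concentration. For 5 mL of 1 mM lipid, that is 100 µL, or about 2% DMSO.

3. Increase the dose by adding more of the same stock, since changing its concentration can change aggregation. Run a DMSO blank at each volume, and let solvent-induced leakage set the ceiling.

4. Fit efflux at a fixed time, such as 270 seconds, to the Hill equation to obtain the dose giving 50% efflux. Modest transporters may need more than 15 mol%, so don't give up at a low dose.

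5. Repeat a few compounds from plain water and from 95:5 water/ethanol, keeping the assay, dose and vesicle batch the same. A difference that survives blank subtraction means delivery matters.

6. Examine mixtures separately. Racemates can form large aggregates even in DMSO and transport less well than the better enantiomer. In quantitative proton NMR at your stock concentration, large aggregates show up as signal missing relative to an internal standard.

7. State the stock solvent and concentration beside every potency.

Step 5 matters because this advice rests on one compound family, and experience varies between labs. Mostly aqueous stocks can work: in a pH-gradient assay, some of these compounds are about as potent from 95:5 water/ethanol as from DMSO. Nobody knows why the outcomes differ. If your eventual application needs aqueous delivery, test that formulation as well.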